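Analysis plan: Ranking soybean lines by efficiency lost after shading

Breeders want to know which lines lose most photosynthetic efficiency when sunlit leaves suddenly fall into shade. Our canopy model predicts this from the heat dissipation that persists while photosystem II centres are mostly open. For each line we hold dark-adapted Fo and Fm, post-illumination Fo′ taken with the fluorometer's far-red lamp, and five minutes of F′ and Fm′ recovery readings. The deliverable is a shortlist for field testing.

The shortlist depends on open-centre non-photochemical quenching (NPQ). Raw Fo′ may understate it, and thus the predicted loss, because a fluorometer's own far-red can increase its measuring intensity. Deriving Fo′ from Fm′ is no solution, as that presumes equal quenching in both states.

1. We will determine g, the far-red on/off signal ratio of an inert fluorescent standard, for every instrument and setting used, checking offsets against a non-fluorescent blank. All far-red readings will be divided by g.

2. We will remove photosystem I background throughout, trying a range around 30% of Fo.

3. The model will receive NPQopen = (Fo/Fo′ − 1) × Fm/Fo.

4. We will validate that input leaf by leaf, regressing Fm/F′ − 1 on NPQclosed = Fm/Fm′ − 1 over recovery points with reopened centres. These near-simultaneous pairs limit relaxation error, and their slope should agree with NPQopen/NPQclosed. No common ratio will be imposed, since genotypes can differ.

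Lines whose estimates conflict, or whose rank depends on the assumed background, will be flagged for remeasurement.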